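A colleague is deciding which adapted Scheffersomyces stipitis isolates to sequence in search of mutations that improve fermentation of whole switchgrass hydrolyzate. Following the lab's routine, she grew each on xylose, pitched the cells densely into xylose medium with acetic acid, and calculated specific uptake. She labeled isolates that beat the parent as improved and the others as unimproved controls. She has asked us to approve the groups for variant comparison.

The groups are not ready, because the controls may carry the mutations she wants. Whole hydrolyzate makes cells shift from glucose to xylose under acid stress, and her pre-induced inocula skipped that shift. She should rerun every isolate and the parent from both glucose and xylose precultures, harvested with sugar left, counting uptake from pitching to capture the lag. She should then classify isolates against the parent separately for each sugar, reserving “unimproved” for those that gain in neither. Evidence that rankings flip is limited, but this checks her labels before sequencing depends on them.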